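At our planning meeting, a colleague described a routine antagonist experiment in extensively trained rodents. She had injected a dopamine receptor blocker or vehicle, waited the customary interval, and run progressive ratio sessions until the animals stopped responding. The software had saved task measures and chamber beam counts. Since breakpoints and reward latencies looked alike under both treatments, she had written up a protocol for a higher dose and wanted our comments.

We advised her to analyse activity before preparing a stronger solution. Her plan assumes that an exposure too weak to disturb the task is too weak to disturb anything. Yet animals can lose something like a quarter of their activity while their learned, cued responding looks normal. Reward latency offers little protection against this mistake, because collection is learned too.

The check requires no new sessions. For every animal, she should calculate front and rear beam breaks per minute of actual session time, then subtract the corresponding rates from this experiment's vehicle days.

If those differences are reliably negative, the present dose is already doing something. Her next pilot should then keep the dose and lengthen the delay, for example from 20 to 40 minutes, because a slowly penetrating drug may need longer to affect breakpoint. Escalating immediately risks deeper motor suppression, which would make any loss of motivation hard to interpret.

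This guidance has a small evidence base. If her activity rates also hold steady, she can reasonably report no detected effect at that dose and delay.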